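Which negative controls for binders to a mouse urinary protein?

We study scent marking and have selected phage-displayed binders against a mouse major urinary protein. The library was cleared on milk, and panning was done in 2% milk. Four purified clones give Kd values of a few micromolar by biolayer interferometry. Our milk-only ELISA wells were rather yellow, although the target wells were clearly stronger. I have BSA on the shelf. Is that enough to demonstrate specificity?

Titrate your clones against purified bovine β-lactoglobulin first. It is abundant in milk and, like your target, is a lipocalin, although their sequences differ greatly. Clearing on milk does not ensure that its binders were removed. A clone might bind both lipocalins equally and still ignore BSA. Your yellow wells make this more pressing, so compare them with target wells across all rounds.

Run both lipocalins in the same orientation, using twofold steps from about 0.08 to 10 µM, and lower if saturated. Fit the same model and calculate Kd(β-lactoglobulin)/Kd(target). Around one means no selectivity. Values of Kd beyond 10 µM are approximate, and oligomeric binders on heavily loaded tips give apparent affinities.

Test BSA at the top concentration, add a charge-matched protein if possible, and repeat the panel with the unselected scaffold. Binding to unrelated proteins suggests stickiness, whereas acquired binding confined to the lipocalins suggests a shared epitope. In that case, consider another blocker and counter-selection with β-lactoglobulin, then remeasure.

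There is little evidence on how common this is, so let your own curves decide.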